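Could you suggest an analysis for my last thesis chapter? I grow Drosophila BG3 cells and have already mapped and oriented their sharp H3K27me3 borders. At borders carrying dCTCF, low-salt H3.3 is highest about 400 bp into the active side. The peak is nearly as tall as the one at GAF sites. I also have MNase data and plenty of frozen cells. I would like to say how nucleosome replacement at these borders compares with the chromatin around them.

Measure replacement directly before you write the claim. Thaw and grow your cells, label newly made histones by CATCH-IT, and let that signal decide the direction. Your two similar peaks may mean opposite things. Labeling rises with H3.3 at GAF sites, whereas at dCTCF borders it tends to drop beneath the neighboring level.

Make separate averages for borders with dCTCF within 1 kb, dCTCF sites away from borders, and GAF sites. For each, overlay H3.3, labeling and MNase density, then compare the H3.3 summit with both flanks. GAF is your positive control, and the distant dCTCF sites should lack the mismatch. If labeling dips at your 400 bp position, see whether it remains low relative to nucleosome density, since sparse nucleosomes could also reduce it.

Should time run out, write: "H3.3 is enriched beside dCTCF-bound borders, where existing labeling data point to locally reduced turnover." Explain that this expectation comes from averages in a single fly line and establishes neither a size nor the behavior of any particular border.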